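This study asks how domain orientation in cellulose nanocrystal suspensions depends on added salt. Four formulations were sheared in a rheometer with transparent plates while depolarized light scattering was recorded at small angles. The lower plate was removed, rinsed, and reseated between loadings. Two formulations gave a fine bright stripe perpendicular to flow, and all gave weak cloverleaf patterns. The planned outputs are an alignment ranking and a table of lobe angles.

Reseating the lower plate means that each formulation may have been viewed through different glass. Because the fixture or optics can generate stripes even between crossed polarizers, a direct ranking could reflect plate position instead of salt.

We will first acquire sample-free frames around a full turn of the lower plate, and of the upper where possible, with all optical and camera settings unchanged. One clear frame will not count as a pass. How often instruments show this artifact is unknown, so these frames will decide the matter for ours.

Stripes in any blank will trigger cleaning or selection of a clear position, followed by new measurements. Residual artifacts will be omitted through one blank-derived sector mask common to all formulations. Azimuthal profiles will use a single scattering-vector band beyond the beam stop.

We will tabulate angles where all lobes are reproducible, roughly 180° from their partners, and insensitive to modest mask changes, listing the rest as unresolved. Captions will document artifacts, controls, and masks. Stripes will enter the ranking only if absent from all blanks, retained after cleaning and reloading, and reproducibly dependent on shear.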